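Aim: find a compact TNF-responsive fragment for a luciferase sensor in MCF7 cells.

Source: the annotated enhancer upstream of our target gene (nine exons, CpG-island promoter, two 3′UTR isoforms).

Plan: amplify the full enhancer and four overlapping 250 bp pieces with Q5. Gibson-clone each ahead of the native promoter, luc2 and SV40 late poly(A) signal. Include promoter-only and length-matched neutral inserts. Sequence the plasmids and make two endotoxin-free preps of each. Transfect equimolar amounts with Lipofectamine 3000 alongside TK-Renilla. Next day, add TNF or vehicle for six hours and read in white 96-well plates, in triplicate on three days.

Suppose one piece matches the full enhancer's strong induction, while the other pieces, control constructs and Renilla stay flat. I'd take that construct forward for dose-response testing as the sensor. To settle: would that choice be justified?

Six hours has to accommodate signalling, transcription and enzyme accumulation, and here it comfortably does. TNF typically drives NF-κB into the nucleus within roughly half an hour, leaving several hours for luciferase to build up. Luc2 made overnight contributes background and can compress fold induction, but that would hide a weak response rather than create a strong one.

Saturation is the next possibility. Transfected nuclei may contain roughly hundreds to thousands of plasmids, each with a few binding sites, against something like 100,000 NF-κB molecules per cell. Wholesale depletion of the factor therefore seems unlikely. A high TNF dose or a promoter working at its limit could still make the fragment and full enhancer look equal despite different sensitivities. However, you need only a compact fragment that responds strongly, and the dose-response experiment is exactly where its sensitivity and ceiling will emerge.

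TNF might also act on the native promoter or vector backbone, or lower TK-Renilla and inflate the ratio. Flat promoter-only, neutral-insert and Renilla readings argue against each of those explanations. Equimolar transfection introduces only modest differences in DNA mass on a backbone of several kilobases, and the four pieces are matched in size anyway. Shortening the enhancer moves sites closer to the promoter and creates new junctions, but the other inserts share that setting, and any benefit from spacing stays in the construct you will use. The gene's exon structure and alternative 3′UTRs do not enter the comparison, because every reporter has the same coding sequence and SV40 poly(A) signal. Plasmid behaviour may differ from native chromatin, but you are making no claim about the endogenous locus.

I would take that construct forward to dose-response testing as planned. Given the pattern you describe, the risk that its induction is an artefact is low, and I am quite confident that the choice is justified for a transiently transfected sensor in MCF7 cells.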